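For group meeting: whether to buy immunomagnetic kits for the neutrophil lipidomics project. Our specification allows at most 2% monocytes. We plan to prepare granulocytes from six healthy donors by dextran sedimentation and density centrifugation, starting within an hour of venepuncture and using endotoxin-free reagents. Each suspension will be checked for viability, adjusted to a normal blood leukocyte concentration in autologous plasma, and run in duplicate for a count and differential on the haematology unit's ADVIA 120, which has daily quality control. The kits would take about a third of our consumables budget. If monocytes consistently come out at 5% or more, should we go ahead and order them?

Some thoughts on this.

Five percent monocytes would surprise me. Monocytes mostly stay at the interface during density centrifugation while granulocytes pellet, so a careful preparation should leave few. Delayed processing and endotoxin can disturb cell density, but fresh blood and clean reagents make those risks small. Carryover from the interface remains possible, so I need to know whether the analyser could distinguish that from a counting error.

The ADVIA 120 classifies leukocytes largely by size and peroxidase staining, with monocytes lying next to neutrophils on the less intensely stained side. Its clustering is designed for whole blood. Here it would receive cells that have been sedimented, spun and washed, with the lymphocyte and monocyte populations nearly absent. Neutrophils whose scatter or staining has shifted could fall into the monocyte region, or the boundary could be misplaced within the neutrophil cloud. A small spillover would be enough to fail a 2% limit.

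Would the planned checks catch that? Autologous plasma and a normal count restore the medium and concentration, but not the original cells or their proportions. Daily quality control shows that the instrument reads control material correctly, and viable neutrophils can still be misclassified. Six donors make inherited peroxidase deficiency an implausible explanation for a consistent result, but all six share the same processing, so duplicates and donors would reproduce any bias it causes.

I think falsely high monocyte counts are a substantial risk, although I cannot predict their size. I would not order on the ADVIA result alone. I would run aliquots of the same suspensions by flow cytometry, distinguishing CD14-bright, CD66b-negative monocytes from CD66b-positive granulocytes, and buy the kits only if that confirms more than 2% monocytes.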